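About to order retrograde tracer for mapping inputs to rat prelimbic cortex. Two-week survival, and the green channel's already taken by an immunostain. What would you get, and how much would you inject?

I'd get cholera toxin B conjugated to Alexa Fluor 594 and inject 200 nl at 1% in PBS. It gives a compact site, separates well from green and works at two weeks. Choose the 647 conjugate if autofluorescence is troublesome and you don't need to see it through the eyepieces. Dissolve it gently, without vortexing.

For an adult rat, start around AP +3.0 and ML 0.6 mm from bregma, 3.8 mm below the skull. Use a glass pipette with a 20 to 30 µm tip, inject at about 25 to 50 nl/min and wait ten minutes before withdrawing, to limit backflow into anterior cingulate cortex.

Pilot two or three animals, checking for spread into infralimbic cortex or the forceps minor. Mediodorsal thalamus and basolateral amygdala should both label clearly. If they're sparse despite good placement, go up to 300 nl.

Red Retrobeads, at 200 to 300 nl, are better for a very confined site or longer survival, though they clog pipettes and fade in glycerol mountants. Fluoro-Gold, at 2% and about 100 nl, is the choice for weak inputs, but it needs UV excitation and its broad emission needs checking against your green stain. Whichever you use, run a few pilot sections through the full immunostain to confirm the label survives.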